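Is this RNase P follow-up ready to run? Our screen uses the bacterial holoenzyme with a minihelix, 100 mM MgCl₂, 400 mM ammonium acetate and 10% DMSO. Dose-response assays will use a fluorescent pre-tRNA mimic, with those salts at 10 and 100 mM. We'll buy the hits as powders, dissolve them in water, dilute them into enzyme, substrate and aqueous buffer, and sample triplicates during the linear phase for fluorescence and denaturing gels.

Best answer: Most people would worry about compounds interfering with fluorescence, but your gels will show cleavage directly.

What caught my eye was the move away from a recipe rich in an additive. Anything that plentiful can hamper the process it supports, much as concentrated MES buffer, or possibly an impurity in it, can curb lipopeptide production by Bacillus. RNase P can cope with 30% DMSO on a minihelix in high magnesium and salt, but only about 2% in conditions like your follow-up. Carrying over 10% would slow even the uninhibited reactions, and would be a reason to consider PEG 200 stocks.

That requires DMSO to reach the new reactions, though, and yours start from powder and water. Your zero-dose wells are already free of organic solvent, so there is nothing to titrate or replace. Run the plan as written.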